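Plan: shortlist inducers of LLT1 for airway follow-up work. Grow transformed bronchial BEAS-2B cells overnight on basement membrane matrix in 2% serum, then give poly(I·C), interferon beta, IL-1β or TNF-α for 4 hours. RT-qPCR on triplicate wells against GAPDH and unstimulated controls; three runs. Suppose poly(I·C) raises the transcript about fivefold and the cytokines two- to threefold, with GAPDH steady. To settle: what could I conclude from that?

I could conclude that all four stimuli raise LLT1 transcript in BEAS-2B cells within 4 hours and belong on the shortlist, with poly(I·C) strongest at the doses tested. With GAPDH steady, these changes correspond to roughly 2.3 cycles for poly(I·C) and 1–1.6 for the cytokines, which three consistent runs should resolve.

Could transformation have created the responses? It may alter their size, but normal bronchial epithelium also senses double-stranded RNA and responds to all three cytokines, and each comparison is against the same line unstimulated. That is sufficient for choosing candidates. I would take poly(I·C) forward first, followed by the three cytokines as a similarly ranked group.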